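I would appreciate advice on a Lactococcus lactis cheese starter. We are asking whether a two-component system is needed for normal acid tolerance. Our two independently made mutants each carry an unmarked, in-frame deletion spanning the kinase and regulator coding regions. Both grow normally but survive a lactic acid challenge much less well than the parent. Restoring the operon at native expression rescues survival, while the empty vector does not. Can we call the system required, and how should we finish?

Yes, the usual reading holds. Matching defects can mislead when one mutant lacks only the kinase and the other lacks only the regulator, because the protein left behind may itself disturb the cell. Your deletions each remove both proteins. There is no leftover partner to blame, and rescue ties the defect to the missing system.

Finish with a standard survival comparison.

1. Grow independent cultures of the parent and both mutants carrying empty vector, together with the complemented strains.
2. Harvest them at the same growth phase and culture pH, since both affect acid tolerance.
3. Challenge them together, and plate dilutions before and after exposure.
4. Divide each final viable count by its starting count, and compare the log survival fractions. Report differences from the parent with confidence intervals.

If your existing measurements already cover this, write them up without building more strains. State that the system is required for normal survival under the acid challenge you tested, and give the medium, pH and exposure time.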